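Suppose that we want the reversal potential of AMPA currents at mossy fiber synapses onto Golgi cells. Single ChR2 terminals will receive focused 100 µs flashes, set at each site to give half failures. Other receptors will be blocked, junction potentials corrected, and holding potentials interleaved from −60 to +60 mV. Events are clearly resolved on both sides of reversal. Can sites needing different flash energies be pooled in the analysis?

Contamination by NMDA or GABA currents is the obvious concern, but those receptors are blocked.

More interesting is the use of a marginal stimulus on the releasing structure itself, which may produce only partial output. Near threshold, illuminated terminals can give late, miniature-sized successes, probably because less calcium enters. Findings vary among laboratories, so a study of strength should check each terminal's recruitment curve and use its plateau.

To mislead, however, reduced release must affect the quantity sought. Fewer vesicles open fewer channels, which flattens the current–voltage relation. The voltage at which it crosses zero depends on ion gradients and channel selectivity, and stays put.

The sites can therefore be pooled. Keep the planned flashes, average the successes at each voltage, interpolate each site's zero crossing, and summarize across cells.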